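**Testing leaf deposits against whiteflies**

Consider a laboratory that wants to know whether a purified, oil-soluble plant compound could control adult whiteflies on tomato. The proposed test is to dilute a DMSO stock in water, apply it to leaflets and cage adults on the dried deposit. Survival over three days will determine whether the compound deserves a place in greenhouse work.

Such a test measures the preparation as well as the compound, so high survival would not establish inactivity. Commercial products usually come with adjuvants, whereas a purified substance has none. Against adult Asian citrus psyllids, leaf deposits of VU041 become more than a hundred times as potent when applied with the surfactant Tween-80 at 0.01%. Another compound on whiteflies may respond differently, but an effect that large warrants checking before increasing the dose.

Prepare a moderate and a high dose, each with and without 0.01% Tween-80, holding DMSO at 0.1%. Include compound-free leaflets for both vehicles. Dry the deposits for 24 hours at 25 °C, add adults from one cohort, and record intoxication and death separately each day for three days. Adjust each fraction dead, T, for its own control, C, using (T − C)/(1 − C).

Better kill justifies keeping the surfactant, while equally good kill makes it unnecessary. Reduce or replace it if it kills controls. Judge the compound on the better preparation that the controls tolerate.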